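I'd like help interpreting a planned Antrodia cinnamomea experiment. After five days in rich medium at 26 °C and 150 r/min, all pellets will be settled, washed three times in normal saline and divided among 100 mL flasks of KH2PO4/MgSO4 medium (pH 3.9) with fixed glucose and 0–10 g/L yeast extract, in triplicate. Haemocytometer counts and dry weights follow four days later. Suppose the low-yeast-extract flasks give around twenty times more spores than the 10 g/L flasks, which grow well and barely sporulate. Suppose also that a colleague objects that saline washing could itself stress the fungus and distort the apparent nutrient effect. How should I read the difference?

What does saline do to these pellets besides rinse away rich medium? At about 0.15 M sodium chloride, it gives a mild, brief osmotic change, along with some handling and a short spell without food or much oxygen. Every flask receives the same washed material, and the 10 g/L flasks grow well and barely sporulate. Washing therefore neither cripples the fungus nor forces sporulation by itself. It might prime a starvation response, but the twentyfold difference would still depend on the medium that followed. Carried-over salt and spores are likewise shared among flasks.

Yeast extract also does more than supply nitrogen. It brings vitamins, carbon and buffering, and could raise the pH of this weakly buffered medium. Since pH can influence sporulation, I would set it to 3.9 after adding the extract and record it at harvest. With starting values matched, I think drift is much less likely to explain the contrast than the large difference in nutrition.

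Then there is the pellet itself, which can hold spores back from the counting chamber. To create this result, the well-fed cultures would need to hide about 95% of their spores relative to the others. That seems unlikely for readily shed arthroconidia in shaken flasks, and a squashed pellet under the microscope would reveal it.

I would read the difference as a real nutrient effect: low yeast extract favours asexual sporulation, while abundant yeast extract supports vegetative growth and suppresses it. The saline objection does not undermine that comparison. I would report spores per millilitre and per gram of dry weight, expecting the latter to widen the gap, and describe the trigger as yeast extract limitation, with nitrogen the likely but unproven component.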